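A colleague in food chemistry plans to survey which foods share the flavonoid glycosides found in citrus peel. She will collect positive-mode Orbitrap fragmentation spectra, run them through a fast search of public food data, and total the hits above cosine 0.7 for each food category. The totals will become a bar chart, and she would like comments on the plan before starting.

Totalling the returned hits is usual, but it assumes that their scores hold on raw spectra. With acyl amides on positive-mode Orbitraps, most FASST hits fail that test at 0.7. The loss for flavonoids isn't established, so she should first score randomly chosen hits against their raw spectra with unchanged settings. If nearly all pass, she can keep her overall total, though thinly sampled categories need their own check. If not, she should filter every hit by raw cosine, give both totals, check whether the leading foods change, and chart the filtered counts.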